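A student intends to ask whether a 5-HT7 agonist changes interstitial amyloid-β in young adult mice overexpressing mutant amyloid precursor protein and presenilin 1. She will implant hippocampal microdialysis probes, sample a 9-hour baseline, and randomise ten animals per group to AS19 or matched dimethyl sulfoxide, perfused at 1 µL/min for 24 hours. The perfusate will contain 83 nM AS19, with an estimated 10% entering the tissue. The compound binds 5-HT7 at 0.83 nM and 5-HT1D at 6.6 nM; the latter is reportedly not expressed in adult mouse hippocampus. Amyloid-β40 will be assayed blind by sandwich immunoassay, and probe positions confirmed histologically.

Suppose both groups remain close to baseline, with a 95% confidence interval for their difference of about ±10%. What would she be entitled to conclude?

I'll first check whether enough drug arrives. At 83 nM and 1 µL/min, the probe carries 83 fmol/min, so 10% delivery gives about 8 fmol/min, or 12 pmol over the day. Receptors in a few milligrams of surrounding tissue should amount to only tens of femtomoles, roughly, so binding to them won't exhaust the supply. If the nearby concentration is about 8 nM, that is ten times the binding constant and gives around 90% occupancy.

That concentration is only an estimate, since AS19 is lipophilic, can stick to tubing and will thin out with distance. Still, it would have to fall tenfold to bring occupancy down to half, and the probe collects amyloid-β mainly from the nearby tissue that gets the most drug. Meaningful exposure therefore seems likely, although it hasn't been measured. Interstitial amyloid-β turns over within an hour or two, so 24 hours is ample for a change to appear.

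Could 5-HT1D cancel a real effect? At 8 nM its occupancy would be about 55%, but the receptor would need to be present in quantity and produce an almost exactly opposing response. Given its reported absence from this tissue, I find that unlikely.

She would be entitled to conclude that local AS19, at this dose for 24 hours, produced no detectable change in hippocampal interstitial amyloid-β40 in these mice, with effects larger than about 10% in either direction disfavoured. That is an informative negative result at a dose expected to engage 5-HT7. It doesn't exclude smaller effects or establish that the receptor never regulates amyloid-β. For that broader claim, she would need to confirm drug delivery and receptor activation, and test a second agonist.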